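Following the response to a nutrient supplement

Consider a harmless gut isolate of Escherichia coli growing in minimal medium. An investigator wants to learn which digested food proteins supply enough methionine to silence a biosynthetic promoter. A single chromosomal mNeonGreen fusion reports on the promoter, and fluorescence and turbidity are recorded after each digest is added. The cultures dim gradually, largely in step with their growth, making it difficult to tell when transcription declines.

A stable reporter fades mainly through dilution. An ssrA degradation tag makes it more responsive by directing it to cellular proteases. The usual variants, in order of increasing speed, are ASV, AAV and LVA.

For a chromosomal fusion, the starting choice is ASV. The apparent compromise, AAV, owes its standing largely to GFP expressed from plasmids. A lone gene copy produces much less protein, which may be destroyed before becoming fluorescent. AAV can therefore make even a highly active promoter appear silent. The fluorescent protein also matters. Because mNeonGreen is exceptionally susceptible to tagging, ASV typically shortens its half-life to about an hour while preserving somewhat more than half its signal. Faster variants belong on plasmids or in parallel tests with ASV.

Begin with a host that has working ClpXP, without which neither ASV nor AAV functions. Construct tagged and untagged fusions at the same locus, and measure both against the nonfluorescent parent, since single-copy signals may leave little margin above background.

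Next, determine the decay rate. Treat sensitive cultures with chloramphenicol and spectinomycin to arrest translation, and record fluorescence and optical density every ten minutes for three hours. For each strain, calculate S = (fluorescence − background) / optical density. Then calculate R = S(tagged) / S(untagged), and find when R reaches half its starting value. Other fluorescent proteins generally decay more slowly, and slowly maturing ones such as mScarlet-I can initially gain brightness.

Repeat the assay in every growth phase of interest, and confirm the response to a known shutoff, here the addition of pure methionine. Darkness confined to the tagged strain suggests excessive degradation and calls for higher expression or a weaker tag.

These expectations rest on limited evidence, and laboratories do not all agree. Turnover depends on species and expression level and is uncertain during long starvation, so each new construct needs these checks.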